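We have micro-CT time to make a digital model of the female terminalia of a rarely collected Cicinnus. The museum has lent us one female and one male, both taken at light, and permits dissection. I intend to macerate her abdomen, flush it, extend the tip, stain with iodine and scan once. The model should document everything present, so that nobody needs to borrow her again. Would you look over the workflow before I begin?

A CT volume is reconstructed from whatever remains in the specimen when it reaches the scanner, so it inherits every loss during preparation. Female mimallonids may have pouches next to the papillae anales containing unattached setae, apparently from a mate. Extension alone can eject most of these, and your model could faithfully show a nearly empty pouch that arrived full. The crucial change is to image her before flushing or extending.

1. Inspect the male's valve bases, membranous pockets and any storage fluid for thick, loose setae. Photograph them with little handling, and keep his tools and dishes away from her.
2. Macerate her abdomen and lower it gently into clean water or dilute ethanol. Remove only scales that obstruct the view.
3. With the tip retracted and submerged, make dorsal and ventral focus stacks of publication quality. Add an unstained scan if she can be mounted without squeezing. Take the photographs regardless, because CT may not resolve individual setae.
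4. Note where each pouch lies and how full it is, specifying the animal's left and right.
5. While she is soft, extend her under a microscope with slow rearward brush strokes. Catch expelled material in microvials labeled by side.
6. Repeat the views, now showing how the pouches relate to the apophyses posteriores, and compare them with the first set.
7. Clean, stain lightly, and make your final photographs and scan, preserving any sacs on the apophyses. Check both pouch walls before modeling an asymmetry, and segment contents separately.
8. By light microscopy, compare the recovered setae with both moths' setae in length, thickness and shape. Look for sockets suggesting that they grew in place.
9. Return the preparation in glycerol with its saved contents, and publish both states if they differ.

These precautions rest on very little evidence, and your paired images will show whether they mattered here. Matching setae would suggest transfer without proving that the two moths are conspecific. If inspection and slow extension reveal no pouches or lodged material, resume your original workflow.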